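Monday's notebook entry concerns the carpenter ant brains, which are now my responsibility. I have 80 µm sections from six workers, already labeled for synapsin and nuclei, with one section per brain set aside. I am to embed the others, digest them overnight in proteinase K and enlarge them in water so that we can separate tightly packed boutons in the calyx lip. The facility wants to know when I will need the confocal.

The essential step is to put both antibodies on again between digestion and expansion, so I will book at least four days later than I otherwise would. Going directly to water risks dim stacks, since processing strips fluorescence and swelling thins the remainder by the cube of the enlargement.

It feels odd to stain something I have just digested. Still, the enzyme need not destroy every binding site. Fresh antibody may find newly accessible synapsin epitopes or remnants of the first primary.

After clearing the protease with PBS, I will give the gels two days at 4 °C in 1:50 anti-synapsin, made up in PBS with 0.2% Triton X-100 and 2% goat serum. I will wash, then allow two more cold days in 1:250 secondary in PBS with 1% goat serum. Another wash and six 15-minute water changes finish the job.

The improvement has no firm number attached, and ants may differ from honeybees. I will keep a singly stained gel and prepare a primary-free control to see whether I gain boutons or merely haze.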